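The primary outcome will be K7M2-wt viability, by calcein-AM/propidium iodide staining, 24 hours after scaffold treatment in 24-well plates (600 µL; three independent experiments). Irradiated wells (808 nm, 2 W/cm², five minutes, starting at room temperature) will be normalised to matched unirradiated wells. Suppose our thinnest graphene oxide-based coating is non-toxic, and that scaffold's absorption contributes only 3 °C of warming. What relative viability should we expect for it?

If I follow a K7M2 cell through this, it first leaves the incubator and cools to roughly 22 °C while the medium drifts alkaline. A short wait like that is well tolerated, and the matched unirradiated cells share it.

Then the laser comes on, delivering 600 J/cm² over five minutes. That sounds like a lot, so I wonder whether the medium alone could overheat. The cell lies under about 3 mm of liquid, and water absorbs only about 2% per centimetre at 808 nm. That deposits roughly 4 J/cm², enough for about 3 °C before any heat loss. Adding the scaffold's 3 °C brings the cell to around 28 °C. Killing within five minutes would need temperatures in the mid-to-upper forties, so background heating would have to be about seven times my estimate. A cell touching the coating may run slightly warmer, but such weak heating in water is unlikely to close that gap.

Could the light injure it directly? These unpigmented cells absorb very little at 808 nm, the photons are too weak to damage DNA directly, and no dye is present yet. I would expect negligible harm.

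Back in the incubator, the cell warms to a temperature higher than it reached under the laser. It has no reason to detach or begin dying, and 24 hours later it should retain calcein and exclude propidium iodide.

I would therefore expect about 100% relative viability, within ordinary assay scatter, with no meaningful photothermal killing from this coating.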